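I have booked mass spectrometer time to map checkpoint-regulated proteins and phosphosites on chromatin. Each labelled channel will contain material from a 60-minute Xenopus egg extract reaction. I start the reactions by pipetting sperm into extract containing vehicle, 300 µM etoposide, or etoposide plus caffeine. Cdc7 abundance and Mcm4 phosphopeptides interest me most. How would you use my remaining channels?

A quick reading of those ratios would attribute an assembly defect to the checkpoint. Etoposide locks topoisomerase II onto sperm chromatin as it decondenses, producing small nuclei with a Cdc7 deficit that caffeine cannot repair. Even caffeine-reversible losses of Mcm4 phosphopeptides could mislead you. Cdc7 normally outruns the checkpoint-recruited phosphatase, so those losses probably need the deficit as well.

Make delayed treatment your main comparison. Give the sperm roughly 30 minutes at 23 °C, inspect them for nuclear formation, and then add drug or vehicle. Spend spare channels on additions at 0 and 15 minutes, pairing each timing with a 5 mM caffeine sample. Harvest everything 60 minutes after sperm addition, saving aliquots to measure nuclear size and confirm checkpoint signalling.

Normalise Mcm4 phosphopeptides to Mcm4 protein, and evaluate their rescue separately from Cdc7 abundance. Delayed dosing should reduce trapped topoisomerase and preserve both Cdc7 and Mcm4 hyperphosphorylation. Laboratories have not all seen the same behaviour, so check this with a pilot blot before labelling.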